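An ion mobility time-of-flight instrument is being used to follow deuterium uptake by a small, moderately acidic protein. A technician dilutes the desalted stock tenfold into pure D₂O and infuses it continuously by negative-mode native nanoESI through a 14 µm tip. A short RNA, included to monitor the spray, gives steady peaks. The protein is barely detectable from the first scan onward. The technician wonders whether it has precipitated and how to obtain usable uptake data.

**1. What should be done first?**

Repeat the dilution into H₂O, matching concentration and tip size, and acquire both polarities from each tip without retuning. Replicate both solvents and include 10, 25 and 50% D₂O. For each polarity, divide the top protein peak's signal-to-noise in ordinary water by its value in each deuterated solution.

**2. Why does steady RNA not prove that the protein precipitated?**

The labelling solvent can itself extinguish protein anions while hardly affecting RNA. Sodium adduction seems responsible, even after desalting. Suspect this when the quotient rises much more in negative mode and satellites multiply at roughly 21/z to 22/z. Extremely acidic proteins may escape, but moderate acidity is no safeguard.

**3. How can uptake still be measured?**

Use positive mode if it suits the question. Otherwise, change to tips of about 1 µm and add ammonium acetate, anticipating incomplete recovery. Source activation also helps, but can alter the conformations being measured. Exclude sodium adducts from uptake centroids. Because the supporting evidence spans few proteins, verify any improvement against the H₂O control.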